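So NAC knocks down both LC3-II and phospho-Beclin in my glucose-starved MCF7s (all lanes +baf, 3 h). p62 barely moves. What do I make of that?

NAC is probably reducing autophagosome formation, since LC3-II falls with degradation blocked. But if your site is S90, baf itself can raise it, probably through ROS, so NAC could be removing the baf effect, the starvation effect or both. Flat p62 is unsurprising, because baf blocks its turnover and three hours is short.

1. Repeat fed and starved, with and without NAC, each with and without baf. Read phospho-Beclin against total in the baf-free lanes. A drop with NAC there supports starvation acting through ROS, while the fed lanes show how much baf contributes.
2. Adjust the NAC stock to pH 7.4 and make it fresh, as it acidifies medium.
3. Confirm that ROS falls, and try an unrelated antioxidant such as 100 µM Trolox. If only NAC works, suspect a thiol or cysteine supply effect.
4. For p62, try 8 to 24 hours without baf, bearing in mind that starvation can also induce its transcription.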